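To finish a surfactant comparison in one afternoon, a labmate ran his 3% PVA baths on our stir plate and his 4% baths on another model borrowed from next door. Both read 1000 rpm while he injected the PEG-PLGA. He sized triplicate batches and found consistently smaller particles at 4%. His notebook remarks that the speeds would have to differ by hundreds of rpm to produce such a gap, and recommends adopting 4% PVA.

I would not approve the change yet. His calculation assumes that speed captures everything a stirrer does, but magnetic coupling and plate design may also affect droplet breakup. Switching models alone can move diameter by roughly a third, with matching displays and consistent triplicates. That figure has little evidence behind it and cannot serve as a correction. He should prepare three 4% batches on our plate, keeping the beaker, bar and needle unchanged, and compare them with his 3% batches. Until then, the gap could belong to PVA, equipment or both.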